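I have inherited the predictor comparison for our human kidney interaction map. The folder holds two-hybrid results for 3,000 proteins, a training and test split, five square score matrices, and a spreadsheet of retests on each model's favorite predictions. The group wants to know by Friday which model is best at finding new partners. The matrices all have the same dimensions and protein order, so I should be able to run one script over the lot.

Most people would sort each matrix and take precision in the top 250. But those matrices include the diagonal, and self-pairs can be positive tens of times as often as other pairs. A model that favors them could top both the test set and the retests while finding hardly any partners. I need to separate the two tasks.

First, I will calculate the base rates. With S self-interactions and E other interactions, they are S/N and E/[N(N−1)/2], with N = 3,000. Their ratio tells me what simply guessing the diagonal is worth.

Second, I will count self-pairs in each model's top 250, test hits and confirmations. Counting distinct proteins won't help, since a list of homodimers looks very diverse.

Third comes the step that decides the answer. I will remove diagonal and training pairs from every candidate set, drop self-interactions from the test positives, and take a new top 250. Then I will recompute precision and precision-recall area. Any per-protein ranking must omit the protein itself.

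Fourth, I will evaluate the diagonal alone against random self-pairs and self-pairs ordered by training degree, because self-binders tend to have more interactions.

Fifth, I will compare the masked lists with a degree-product baseline, stratify by degree, and look for clustering in a few dense families.

Sixth, I will split the retests by pair type and report positives/(positives + negatives), with counts and confidence intervals, listing failures and autoactivators separately. A model with few retested pairs of different proteins stays unvalidated until we test its reranked list beside positive and random references.

I can't predict how far any score will fall, and lists with few self-pairs should change little. On Friday I will credit partner finding only where the lead survives masking. A lead that disappears gets reported as self-interaction prediction.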